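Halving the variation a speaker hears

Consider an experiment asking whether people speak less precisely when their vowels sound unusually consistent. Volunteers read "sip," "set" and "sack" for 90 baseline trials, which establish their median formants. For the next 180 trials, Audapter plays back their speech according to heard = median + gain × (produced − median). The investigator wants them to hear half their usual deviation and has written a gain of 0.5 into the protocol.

That setting will probably attenuate too little. The shifter relies on imperfect estimates and filters, whose errors are large relative to natural vowel deviations. Even gain 0 can leave about half. This amount is not established across systems, and intermediate gains are poorly characterized, so choose the setting from pilot audio.

Pilot gain 0 first, with gain 1 as a control. Record the microphone and headphone signals, and measure both with a separate offline tracker over 40–60% of the vowel. Transform each formant by c = 1200 × log2(F / m), where m is the offline baseline median for that speaker, vowel and window. A trial's distance is D = sqrt(c1² + c2²), and a speaker's delivered ratio is R = mean heard D / mean produced D.

The control should give about 1. Look for mistracking and constant offsets, since either can exaggerate the residual. Raise the gain from 0 only if R is clearly below 0.5. Decide in advance to exclude attenuation with R of 1 or more, and report R for everyone.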